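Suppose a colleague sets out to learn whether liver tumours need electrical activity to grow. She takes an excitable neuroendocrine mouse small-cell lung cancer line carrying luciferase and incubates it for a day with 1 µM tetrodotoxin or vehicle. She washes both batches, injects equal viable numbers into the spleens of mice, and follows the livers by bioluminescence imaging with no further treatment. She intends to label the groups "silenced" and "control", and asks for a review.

A quick reading of these images could conclude that firing restrains tumour growth, which would get the biology backwards. In excitable mouse lines of this kind, a day of tetrodotoxin (TTX) followed by washout increases liver tumour burden, whereas continuous block suppresses colonies. Her "silenced" cells lose their reversible blocker before they enter the mouse. Rebound firing might explain the extra burden, or rested cells might survive injection better. Whatever the cause, she would be imaging the aftermath of inhibition.

TTX is too toxic to maintain in animals, so she needs another way to inhibit the cells as they grow. The following recipe is workable.

1. Express the inhibitory channel PSAM4-GlyR along with luciferase, and keep matching luciferase cells without the channel.
2. Verify, for example by patch clamp, that the ligand uPSEM817 tartrate silences the cells carrying the channel. Otherwise, unchanged growth could simply mean that inhibition failed.
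3. Inject equal viable numbers into four groups of mice, covering cells with and without the channel, each assigned to ligand or vehicle.
4. From day 3 after injection, give the ligand at 0.3 mg/kg intraperitoneally, five days a week. Give vehicle on the same schedule.
5. Follow liver signal and survival to humane endpoints. Compare ligand with vehicle within each cell type, since slowing confined to the channel-bearing tumours points to silencing as the cause.

This regimen can slow liver tumour growth and prolong survival. It leaves seeding and two days each week undosed, so it does not test whether cells need to fire as they first settle, and any remaining growth cannot be assumed to be independent of firing.

She should use the four-group design for her growth question. If she retains the original treated group, she should label it "TTX, then washout" and interpret it as a separate intervention.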